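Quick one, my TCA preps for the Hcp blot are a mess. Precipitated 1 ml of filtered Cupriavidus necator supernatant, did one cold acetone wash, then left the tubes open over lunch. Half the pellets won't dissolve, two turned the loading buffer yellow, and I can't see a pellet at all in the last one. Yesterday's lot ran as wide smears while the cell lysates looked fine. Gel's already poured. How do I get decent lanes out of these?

Most of these should be rescuable. The stubborn pellets are overdried, and the yellow ones contain leftover TCA, which probably also caused yesterday's wide smears, along with salt from the medium.

1. For the yellow samples, add 1 M Tris base, 0.5 to 1 µl at a time, until they just turn blue. Stop there, because extra salt also distorts lanes.

2. Give the stubborn pellets 30 to 40 µl total of loading buffer, shake for 15 minutes at 60 °C, pipette thoroughly, then heat at 95 °C for 5 to 10 minutes. If lumps remain, cool them, add an equal volume of 8 M urea and shake at room temperature, without reboiling.

3. Keep the apparently empty tube, since protein from 1 ml often forms an invisible film. Rinse 20 to 30 µl of buffer repeatedly down the wall that faced outwards, then heat it with the others.

4. Give any pellet not yet in buffer two more washes with 1 ml of cold acetone first.

5. Spin everything at full speed for five minutes and load 10 to 15 µl from the top, adjusting for culture OD and resuspension volume. Fill empty wells with 1× buffer and run at about 80 V through the stack.

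Hold back the remainder. If the lanes still spread, clean it up by methanol and chloroform precipitation, which removes salt and detergent. The poured gel will keep overnight at 4 °C in damp wrapping if you would rather do that first. Treat today's blot as qualitative, because a weak band could just mean poor recovery.

Next time, add 0.02% deoxycholate as a carrier before 10% TCA, leave on ice for an hour, and spin cold for 15 to 20 minutes with the hinges facing out. Respin briefly to remove the last drop of acid, wash twice with cold acetone, and air-dry for only five minutes. If lunch intervenes, leave the pellets under acetone in the freezer.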